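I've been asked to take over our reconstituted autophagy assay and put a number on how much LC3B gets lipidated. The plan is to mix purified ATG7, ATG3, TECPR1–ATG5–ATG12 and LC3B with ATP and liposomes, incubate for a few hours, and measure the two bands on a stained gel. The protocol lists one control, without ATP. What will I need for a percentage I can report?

I need a no-ATG3 control. ATG7 and ATP can generate soluble LC3B that runs with LC3B-II and inflates the percentage, and dropping ATP hides this by removing both. I'll compare the two controls at my longest incubation. If the no-ATG3 lane has no appreciable extra band overlapping LC3B-II, ordinary band shift will do. Otherwise I'll pellet the liposomes before adding sample buffer and run equal proportions of pellet and supernatant. I'll report the fast pellet band as a percentage of all LC3B in both fractions, minus the no-ATG3 value.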